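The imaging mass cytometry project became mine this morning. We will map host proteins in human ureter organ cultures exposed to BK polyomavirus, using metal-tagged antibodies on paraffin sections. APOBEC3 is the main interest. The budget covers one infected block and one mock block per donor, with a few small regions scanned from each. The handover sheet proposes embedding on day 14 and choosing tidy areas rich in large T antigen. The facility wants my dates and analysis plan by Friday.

The embedding date matters more than anything in the panel. This instrument still detects protein with antibodies, so the protein has to be there. Quiescent urothelium can be full of large T antigen and VP1 on day 14 while APOBEC3 is confined to a rare extrusion site. The broad response comes with lytic damage, about a week later. I could spend the whole budget mapping tissue that has not yet reacted.

First, then, I'll book fixation of both pieces for about day 21. I needn't worry about running out of infected cells, as many remain at that stage.

Second, I'll screen ordinary sections from several levels before paying for scans. I want nuclear inclusions, dissolving nuclei and VP1-positive cells lifting out of epithelium that is otherwise preserved. Choosing only tidy areas would steer me away from the response. My regions must include extrusion sites, their surroundings and some distant epithelium.

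Third, the panel needs viral markers alongside APOBEC3A/B/G and APOBEC3A-specific antibodies, checked on positive control material after metal conjugation. If only the broad antibody stains, I can suggest APOBEC3B but can't identify it for certain.

Fourth, I'll divide the segmented cells into virus-positive cells, their virus-negative neighbours and distant cells, and compare each group with mock. Gating on large T antigen would throw away most APOBEC3-positive cells.

Finally, I'll review the first donor before confirming later bookings. Day 21 rests on sparse, qualitative evidence, and our donors, dose or strain could run differently. Antigen without extrusion or APOBEC3 means I should extend the next culture, if the mocks tolerate it. Wholesale epithelial loss means I should shorten it. I'll trust an absence of signal only with late foci in view and a working control. The maps won't tell me whether DNA has mutated or whether the neighbours are truly uninfected, so I won't claim either.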